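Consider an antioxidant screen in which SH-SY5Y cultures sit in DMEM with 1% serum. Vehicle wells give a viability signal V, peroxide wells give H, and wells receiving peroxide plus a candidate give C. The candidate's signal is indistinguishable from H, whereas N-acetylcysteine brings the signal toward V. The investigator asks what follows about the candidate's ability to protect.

Every signal comes from cells in a medium m, so protection is P(m) = 100 × (C − H) / (V − H).

DMEM can hide rescue, so P(DMEM) = 0 does not imply P(Neurobasal) = 0. N-acetylcysteine gives positive P in both and therefore cannot distinguish concealment from inactivity.

It follows that P(Neurobasal) must be measured. Transfer cells to serum-free Neurobasal-A with 0.4% antioxidant-free B27, wait one day, and apply candidate and peroxide simultaneously. Compare P between media at equal injury. Evidence is thin, so verify the effect using 5 µM carnosic acid.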